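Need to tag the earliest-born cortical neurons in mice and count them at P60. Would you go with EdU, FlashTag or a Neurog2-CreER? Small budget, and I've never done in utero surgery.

I'd go with EdU. It's cheap, needs only an intraperitoneal injection of the dam, and remains detectable at P60.

Give a single dose of about 25 mg/kg in saline at E11.5, counting noon on plug day as E0.5. If you need the whole day's cohort, use ICR dams and give four 15 mg/kg injections six hours apart, piloting survival first. Injecting every four hours at this stage can cost you nearly all the pups at birth. Perfuse with 4% PFA, cut 40 µm sections, and run the click reaction before staining for NeuN. Count strongly labeled nuclei against a fixed threshold, since weak ones usually divided again, and use at least three litters.

Many of the very earliest neurons, the Cajal-Retzius cells and some subplate cells, die postnatally, so expect sparse survivors after one pulse, mainly in layer 6b. If you mean the first cortical plate neurons, add an E12.5 group. Checking a pup at birth confirms labeling before you wait two months.

The alternatives suit different needs:

- BrdU at 50 mg/kg is cheaper still, but needs acid or heat treatment, which can compromise co-staining.
- FlashTag gives tighter timing, but requires in utero ventricular injections that are difficult this early.
- Neurog2-CreER is better for seeing morphology or manipulating the cells, but needs two mouse lines, and tamoxifen often complicates delivery.

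To save money, buy EdU powder and make your own click mix from a fluorescent azide, copper sulfate and fresh sodium ascorbate.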